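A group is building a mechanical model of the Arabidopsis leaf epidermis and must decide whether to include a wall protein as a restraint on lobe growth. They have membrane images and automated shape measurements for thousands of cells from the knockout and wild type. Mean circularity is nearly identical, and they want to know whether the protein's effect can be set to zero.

That parameter depends on how cells enter the table. Let f(s) be the true frequency of shape s, and p(s) its probability of successful segmentation. Then

observed frequency = f(s) × p(s) / overall fraction detected.

If p is constant, it cancels. If p falls for large, highly lobed cells, a knockout that makes more of them loses its most distinctive cells and resembles wild type. A less-lobed mutant keeps its distinctive cells and still separates. Sample size appears nowhere, so more cells cannot help, and every test on the table inherits the distortion.

Recovering the difference therefore requires selection that ignores p. Blind to genotype, outline in ImageJ all complete, in-focus cells touching each field's diagonal. Calculate area, circularity (4π × area / perimeter²) and solidity (area / convex hull area).

Evidence about p is limited, so examine it by comparing detected and missed cells within this sample, where both share the diagonal's preference for large cells. Estimate the genotype difference both ways, with plants as replicates. Use the traced values if detection depends on shape or the estimates disagree. Zero is justified only if their confidence interval excludes effects that matter to the model.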